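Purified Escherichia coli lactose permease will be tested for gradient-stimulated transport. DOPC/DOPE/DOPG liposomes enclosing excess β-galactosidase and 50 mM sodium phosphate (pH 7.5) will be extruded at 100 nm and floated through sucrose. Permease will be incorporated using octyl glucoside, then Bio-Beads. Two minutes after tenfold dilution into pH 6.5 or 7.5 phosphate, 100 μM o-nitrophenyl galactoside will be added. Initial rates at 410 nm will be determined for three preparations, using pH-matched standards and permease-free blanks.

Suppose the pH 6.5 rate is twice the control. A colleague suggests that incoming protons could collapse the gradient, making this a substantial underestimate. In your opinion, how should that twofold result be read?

Let's sit inside one vesicle. We have roughly 4 × 10⁻¹⁹ litres around us, containing about 12,000 phosphates. On dilution, the outside falls to around pH 6.6. To lose half our gradient, we must take in roughly 3,000 protons.

During the two-minute wait, a few leak in, but each brings a charge. Around a hundred uncompensated charges would build enough voltage to oppose further entry. Sodium and phosphate cross poorly, and we have no ionophore, so after detergent removal we should reach substrate addition with our pH nearly unchanged.

Now each galactoside brings one proton. At 100 μM, our permeases are probably below saturation. If a handful each turn over about once or twice a second, we need several minutes to admit 3,000 protons, even with full charge compensation. The nitrophenol we release can leave in its neutral form, adding little lasting acid. Our initial rate therefore samples a largely intact pH gradient.

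Could the voltage itself restrain transport? Yes, sustained turnover needs a compensating ion flow, so we cannot assume this is the greatest stimulation the permease could show. But that is a property of these vesicles, and it also slows acidification.

We should read the result as a real, roughly twofold stimulation under these conditions, with the pH-matched standards accounting for nitrophenol's weaker colour at pH 6.5. Collapse of the pH gradient is unlikely to have hidden a much larger effect. We should use the early linear slope and apply no upward correction.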